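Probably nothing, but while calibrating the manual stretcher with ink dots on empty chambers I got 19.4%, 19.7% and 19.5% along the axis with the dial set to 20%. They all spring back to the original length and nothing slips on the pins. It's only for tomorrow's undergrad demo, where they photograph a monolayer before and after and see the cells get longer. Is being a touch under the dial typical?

Yes, that's typical, and your stretcher is fine. The dial reflects how far the pins move, and some of that travel goes into deforming the chamber ends, so the membrane stretches slightly less. Your readings agree closely, so call it about 19.5% and go ahead.

For tomorrow:

1. Put an ink dot under each chamber so students can find the same cells, since the field will shift and need refocusing.
2. Turn the dial slowly and photograph promptly, before the cells start to remodel or peel.
3. Have students measure between two recognisable cells far apart along the stretch axis, since a 20 µm cell gains only about 4 µm.

Keep a spare seeded chamber in the incubator if you have one, in case someone gets enthusiastic with the dial.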